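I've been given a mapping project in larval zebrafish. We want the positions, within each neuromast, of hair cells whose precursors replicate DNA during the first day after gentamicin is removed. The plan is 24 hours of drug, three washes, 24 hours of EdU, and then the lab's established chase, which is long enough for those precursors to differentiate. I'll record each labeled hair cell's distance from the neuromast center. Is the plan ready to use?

If I wanted the overall regenerative increase in labeled hair cells, waiting until a day of gentamicin had ended to add EdU could make me miss it. But this map is defined by DNA replication on the day after washout. The pulse covers exactly that day, and the chase lets those cells become hair cells, so the label marks the population I was asked about.

I'll run the plan as it stands, measure the distances, and present the map as hair cells from precursors that replicated DNA in the first 24 hours after washout.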